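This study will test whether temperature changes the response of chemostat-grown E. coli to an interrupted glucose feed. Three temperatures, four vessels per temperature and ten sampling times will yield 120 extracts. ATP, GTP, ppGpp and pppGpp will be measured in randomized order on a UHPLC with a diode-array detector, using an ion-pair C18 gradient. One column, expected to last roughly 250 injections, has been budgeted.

Randomization cannot recover area lost when ppGpp splits, which can begin within 30–50 injections, probably through divalent metal buildup. The column, once confirmed stable at pH 8, will therefore receive 50 mM EDTA, pH 8.0, every 20–25 injections, bracketed by 5% acetonitrile rinses and followed by organic washing and ion-pair re-equilibration. That interval is unvalidated and will shorten if ppGpp standards, run every tenth injection, deform.

Washing does not guarantee adequate detection. If extracts spiked at anticipated concentrations cannot be quantified, ppGpp and pppGpp will be measured separately by strong anion exchange.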